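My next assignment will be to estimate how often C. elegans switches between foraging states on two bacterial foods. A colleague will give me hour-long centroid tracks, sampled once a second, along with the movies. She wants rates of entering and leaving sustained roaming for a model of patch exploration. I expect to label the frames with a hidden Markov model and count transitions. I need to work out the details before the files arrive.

Worm centroid tracks at this frame rate break into states lasting seconds under Gaussian emissions, according to bench experience. Counting those switches would give rates far too high for sustained roaming. I'll use Student's t emissions, which give bouts of a minute or two with the following setup.

For features, I'll mark r = 1 whenever consecutive velocities have v₁·v₂ < 0. Acceleration is (v₂−v₁)/Δt and heading comes from v₁+v₂, with the sum and difference exchanged for those reversals. My vector x is speed, acceleration magnitude and radial acceleration, each passed through asinh after division by 1 µm/s or 1 µm/s².

With three degrees of freedom, a state's likelihood is proportional to pʳ(1−p)¹⁻ʳ |C|^(−1/2) (1+q)^(−3), where q = (x−μ)ᵀC⁻¹(x−μ). Here p is its reversal probability, μ its mean and C its covariance. I'll keep radial acceleration at zero mean and uncorrelated with the rest.

I'll hold the switching probability at Δt/τ, with τ = 86,400 s for both foods. That is a penalty, and I mustn't report it as a rate. Starting from one state, I'll grow to at most three by duplicating the fastest and nudging its mean speed up. After each split I'll run forward-backward to convergence, updating p, μ and a pooled C with transitions fixed, then free the transitions and covariances for one pass. I'll choose the fit that maximizes occupancy entropy minus mean per-frame state entropy.

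The t fit could smooth over real pauses and reversals, so I'll fit Gaussians with the same features, pooling and τ and view the movies at the switches. If I see real brief behaviors, I'll adjust τ to her timescale or add states. Failing that, fragmentation in both fits means checking the tracking, then trying binning or a larger τ. If neither fragments, Gaussians will do, and if only Gaussians do, I'll keep t.

Finally, I'll calculate each rate from state i to j as the number of i-to-j switches divided by the time spent in i, for each worm on each food.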